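A cereal breeder might expect leaves to reveal a variety's hardiness as soon as autumn cold has hardened them. In fact, fluorescence after a laboratory freeze predicts winter survival better when the leaves have already endured weeks of frost, possibly because their membranes need natural freezing first.

A cancer researcher might similarly trust any equal dose of live B16F10 melanoma cells. But cells from overgrown, blackened dishes produce smaller or fewer tumours, probably having become more mature and slower to divide. In each case, earlier conditions travel with the specimen into a fixed test.

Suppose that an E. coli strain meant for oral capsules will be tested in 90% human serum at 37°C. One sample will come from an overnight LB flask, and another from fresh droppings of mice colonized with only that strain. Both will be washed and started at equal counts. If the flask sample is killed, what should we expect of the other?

Matching the parts shows what remains uncontrolled.

| Case | Earlier conditions | Fixed test |
|---|---|---|
| Cereal | Frost exposure | Laboratory freeze |
| Melanoma | Crowding | Injection |
| E. coli | Broth or intestine | Serum |

The flask result therefore cannot settle the fecal one, and relying on it could wrongly clear the strain. The comparisons suggest a pattern only, and the bacterial mechanism is unknown.

Be prepared for the fecal cells to survive or even multiply. A probiotic E. coli that dies after LB can grow in serum after M9 glucose, and fecal cells have resembled the minimal-medium cultures, although the evidence covers few strains.

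Add a culture in M9 with 0.4% glucose, matched to the LB flask for growth phase. Collect feces after five days of colonization, remove debris with a slow spin, and wash the bacteria. Do not regrow them, as that may erase their gut-adapted state. Count all three samples at zero, one and three hours, and judge safety by whichever survives best.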